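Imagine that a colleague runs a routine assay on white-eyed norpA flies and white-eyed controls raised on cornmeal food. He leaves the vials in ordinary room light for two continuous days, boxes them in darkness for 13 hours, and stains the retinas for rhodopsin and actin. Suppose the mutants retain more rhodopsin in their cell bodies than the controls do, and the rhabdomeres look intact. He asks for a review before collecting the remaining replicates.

The lighting deserves a look, because it can decide whether a photoreceptor trafficking defect is visible. In white-eyed flies with a mild crumbs allele, the early increase in Arl8 cluster size and intensity can show with bright 12-hour days and dark nights. It is lost in constant darkness or constant bright light, and dim days may conceal it.

This assay measures rhodopsin retention in norpA, for which room light is enough. Two continuous days followed by 13 hours of darkness is an established way to reveal that defect. His genotypes also separate, so there is no missing phenotype to explain. Moving to days of 2,100–2,500 lux would import settings from another gene and another readout, with no assurance that these retinas would tolerate them.

My remaining requests are routine. He should keep the dark interval the same for every vial, image both genotypes with identical settings, and score coded samples with each fly as one replicate. The actin stain should stay in to document rhabdomere condition. I recommend finishing the series with the lighting unchanged.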